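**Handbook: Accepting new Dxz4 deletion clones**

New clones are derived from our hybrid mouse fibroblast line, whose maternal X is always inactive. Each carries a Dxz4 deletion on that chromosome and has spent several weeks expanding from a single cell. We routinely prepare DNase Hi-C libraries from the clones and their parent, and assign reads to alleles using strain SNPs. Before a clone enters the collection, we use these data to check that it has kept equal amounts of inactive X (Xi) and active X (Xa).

Most people first count every read end and divide the clone's allelic ratio by the parent's. However, intrachromosomal (cis) pairs inflate the Xi, sometimes more after structural editing, so a false gain can survive that division.

1. **Keep only pairs joining different chromosomes (trans).** This removes the source of the excess. Exclude Xi–Xa pairs, deduplicate, and require mapping quality of at least 30 at both ends.
2. **Assign each end by its own SNPs.** A mate on another chromosome cannot reveal its allele.
3. **Drop autosomes with outlying maternal/paternal ratios.** Even the parent may be aneuploid.
4. **Calculate Xi/Xa = (maternal X / paternal X) / (maternal autosomal total / paternal autosomal total).** This corrects general mapping bias.
5. **Compare with equally normalized autosomes.** Their spread shows the noise around 1. An extra Xi gives about 2, an extra Xa 0.5, and Xi loss 0.
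6. **Repeat with all pairs.** An excess absent from trans suggests a contact artifact.
7. **Confirm with genomic DNA or X-paint FISH where possible.** The supporting evidence is limited, and sensitivity to rare abnormal cells is untested.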